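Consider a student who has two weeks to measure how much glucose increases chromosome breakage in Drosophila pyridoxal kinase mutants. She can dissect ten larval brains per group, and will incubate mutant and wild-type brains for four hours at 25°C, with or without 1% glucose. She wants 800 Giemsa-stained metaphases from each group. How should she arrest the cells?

The design asks a single processing step to work equally well across a mutation, a treatment and their combination. Such a step acts on living material, whose sensitivity may depend on the variables being tested. Success with each variable alone is no guarantee for the two together.

Colchicine illustrates this. Neither the mutation nor glucose alone prevents it from removing spindles. Together they leave spindles in about 40% of mitotic cells after 90 minutes at 10 µM. The proposed explanation, still unproven, is microtubule stabilization associated with loss of tubulin's terminal tyrosine. A pilot on untreated mutants would look perfect, yet the student's ten glucose-treated mutant brains might fall short of her target.

She should use colchicine in a medium containing 1.7 mM tyrosine, which brings resistance down to about 18% and has no detectable effect on breakage. Tyrosine dissolves poorly, so she adds it at 0.31 mg/mL to warm 0.7% NaCl and lets this cool before adding 10% fetal bovine serum. Every group receives it for the whole incubation, with colchicine added to 10 µM at 2.5 hours. Tubulin staining of parallel brains will show how many spindles remain. Although 1 mM pyridoxal phosphate improves arrest about as much, she must keep it out of these four groups, because it suppresses the breakage she is measuring.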